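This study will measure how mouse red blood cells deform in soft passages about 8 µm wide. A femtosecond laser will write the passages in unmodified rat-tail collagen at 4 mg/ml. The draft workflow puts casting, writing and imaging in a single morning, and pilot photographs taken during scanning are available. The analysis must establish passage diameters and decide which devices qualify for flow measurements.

Devices will qualify only if the set collagen has aged, hydrated, for about 24 hours before writing, so casting will move to the previous day. Passages written in fresh gel close when the laser-generated bubbles collapse. The pilot photographs will be excluded because trapped gas can mimic a lasting lumen. Diameters will come from confocal reflectance after all bubbles disappear, and bead perfusion will confirm continuity before blood cells enter. Because the interval is supported only qualitatively, any shorter wait must first pass these checks in identically written gels of several ages.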